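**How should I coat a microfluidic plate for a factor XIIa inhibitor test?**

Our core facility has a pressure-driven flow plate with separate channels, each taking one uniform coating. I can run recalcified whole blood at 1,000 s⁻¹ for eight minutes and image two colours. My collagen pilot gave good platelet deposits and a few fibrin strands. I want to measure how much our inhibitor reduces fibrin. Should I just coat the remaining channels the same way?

**Best answer**

Add channels with collagen plus immobilised tissue factor (TF), and make those your main test. People tend to avoid TF because it should bypass factor XIIa (FXIIa). Yet in short runs at this shear, fibrin on TF can remain partly FXIIa-dependent. Your few strands on collagen leave almost nothing to inhibit, so that coating alone could undersell the compound.

1. Coat matched channels with 50 µg/mL fibrillar collagen I for an hour and rinse. Overlay one of each pair with roughly 500 pM TF, then block both.
2. Titrate TF using vehicle and corn trypsin inhibitor (CTI), since adsorption depends on your plate. More TF brings fibrin forward. You want most vehicle fibrin to appear between minutes four and eight.
3. On both coatings, test each donor with vehicle, your compound, CTI (40 µg/mL, present at collection), inactivated factor VIIa (1 µM), and the last two combined.
4. Recalcify immediately before blood enters the channel, using one volume of 63 mM CaCl₂ and 32 mM MgCl₂ buffer per ten volumes of blood. Mix inline if possible, so recalcified blood does not wait in a well.
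5. Image platelets and fibrin at two-minute intervals and note when fibrin first appears. Set its threshold above platelet-bound fibrinogen.
6. Calculate Δ = vehicle coverage − inhibited coverage per donor and coating, then Δ(with TF) − Δ(without TF). Show the baselines, and skip percentages where vehicle is near background.

TF should speed fibrin formation, inactivated factor VIIa should suppress it, and the combined blockers should do more than either separately. A response in TF channels is not in itself evidence of an off-target action.

The evidence is limited and other labs get mixed results, so let CTI tell you whether this holds in your plate. If it has no effect, adjust TF before assessing your compound. Don't assume the same behaviour with venous shear, soluble TF, denser TF coatings or static plasma.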